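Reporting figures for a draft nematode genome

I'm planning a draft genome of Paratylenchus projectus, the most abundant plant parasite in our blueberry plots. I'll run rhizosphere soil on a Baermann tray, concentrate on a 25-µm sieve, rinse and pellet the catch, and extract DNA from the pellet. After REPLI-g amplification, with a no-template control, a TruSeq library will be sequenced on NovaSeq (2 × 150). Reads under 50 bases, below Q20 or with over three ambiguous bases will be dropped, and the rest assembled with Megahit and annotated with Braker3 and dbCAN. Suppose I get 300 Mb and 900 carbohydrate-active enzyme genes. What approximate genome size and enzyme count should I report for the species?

Consider what will be in your pellet. A Baermann tray recovers motile soil animals generally, and a 25-µm sieve does not sort them by species. Being the most abundant plant parasite does not make P. projectus the majority of the catch, which will include bacterial feeders, fungal feeders, omnivores and predators. Pin nematodes are also very small, so their share of the DNA may be well below their share of the count. Rinsing leaves gut contents, adhering microbes and fungal fragments too.

Nothing downstream removes this material. REPLI-g amplifies it all, unevenly, the no-template control only detects contamination from reagents and handling, and your filters judge read quality. Megahit will readily assemble the mixture. A few percent of foreign sequence would hardly matter for an approximate size, but here it could easily be most of the assembly. Many plant-parasitic nematode genomes are roughly 50 to 200 Mb, so 300 Mb is suspicious, though not impossible. The enzyme count would pool genes from several nematodes with those of bacteria and fungi. Simply deleting microbial-looking genes would not fix it, because other nematodes would remain and you could lose real, horizontally acquired cell-wall-degrading enzymes.

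You should not report either figure for the species, and no correction factor can recover the true values. The 300 Mb and 900 genes would describe a mixed soil-nematode metagenome, with the species' own values probably much lower. Before extraction, hand-pick and wash identified individuals, or raise a culture from one female, and confirm identity by 28S or COI sequencing. Then screen contigs by taxonomy and composition, treating coverage cautiously after amplification, and check BUSCO completeness and duplication. Report the cleaned assembly span and only those enzymes on contigs confidently assigned to your nematode.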